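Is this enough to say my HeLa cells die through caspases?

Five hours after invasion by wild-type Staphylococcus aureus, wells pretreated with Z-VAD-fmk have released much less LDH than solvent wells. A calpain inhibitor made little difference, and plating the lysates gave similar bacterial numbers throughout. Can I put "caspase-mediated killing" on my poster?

Not yet. The bacterium has its own target for that drug: staphopain A, a protease that drives apoptosis-like epithelial death. You may have protected the cells by inhibiting it. Checking host calpains leaves that possibility open, and so does plating, since bacteria invade and initially multiply normally without the enzyme. Z-VAD-fmk inhibits the purified protease, though how much this matters within cells is unknown. On the poster, report the LDH reduction and name both possible targets. To find out whether caspases are required, repeat the infection in caspase knockout cells.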